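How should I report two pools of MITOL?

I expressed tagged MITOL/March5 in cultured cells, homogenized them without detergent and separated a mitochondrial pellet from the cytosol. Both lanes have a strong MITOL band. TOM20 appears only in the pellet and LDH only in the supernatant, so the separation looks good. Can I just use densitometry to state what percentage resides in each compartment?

Best answer: Those percentages may misrepresent the living cell. Tagged MITOL can detach substantially during fractionation, even with four transmembrane segments. TOM20 can stay behind, so clean markers do not rule this out.

Repeat the preparation quickly on ice with 10 µM NMS-873 in the lysis buffer, alongside a vehicle control. It inhibits p97/VCP, which may keep extracting MITOL after lysis. Do not pretreat the culture, since that blocks real relocation.

Clear the nuclei, pellet at 3,000 × g, and spin the supernatant at 100,000 × g. Blot equal cell equivalents of the input and all three fractions for MITOL, TOM20, PMP70 and LDH. The released share is the final supernatant divided by the sum of the fractions, and that sum should match the input.

A smaller share with inhibitor points to release after lysis. If nothing changes, titrate the drug and see whether release grows as the homogenate stands. The mechanism and the inhibitor's separate benefit are unproven, so image intact cells before claiming a cytosolic pool.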